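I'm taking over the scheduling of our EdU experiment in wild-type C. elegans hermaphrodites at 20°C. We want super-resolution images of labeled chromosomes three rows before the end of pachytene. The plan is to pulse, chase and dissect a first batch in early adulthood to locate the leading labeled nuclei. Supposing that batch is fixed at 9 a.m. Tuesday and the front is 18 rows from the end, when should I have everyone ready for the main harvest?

The usual sum is 15 rows at one row per hour, which means midnight, but that would leave the label about five rows short. Nuclei leave the transition zone at about 1.2 rows per hour, then drop to 0.8 starting 20 rows before pachytene's end and 0.57 starting 12 rows before it. My whole remaining chase lies in the slow stretch.

With the mid-to-late average, I get 15 ÷ 0.68, or about 22 more hours. I need to count both batches back from where rows narrow to two nuclei, since the gonad keeps lengthening and that is the landmark for this rate.

These numbers come from a single tagged strain, so I'll check them under our conditions the week before. I'll convert rows 19–21 from the end at 405 nm in five or more Dendra2::H2B gonads and look for about eight rows of movement after 10 hours. If it differs, I'll time late pachytene too and reschedule with our rates. If it agrees, we harvest at 7 a.m. Wednesday.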